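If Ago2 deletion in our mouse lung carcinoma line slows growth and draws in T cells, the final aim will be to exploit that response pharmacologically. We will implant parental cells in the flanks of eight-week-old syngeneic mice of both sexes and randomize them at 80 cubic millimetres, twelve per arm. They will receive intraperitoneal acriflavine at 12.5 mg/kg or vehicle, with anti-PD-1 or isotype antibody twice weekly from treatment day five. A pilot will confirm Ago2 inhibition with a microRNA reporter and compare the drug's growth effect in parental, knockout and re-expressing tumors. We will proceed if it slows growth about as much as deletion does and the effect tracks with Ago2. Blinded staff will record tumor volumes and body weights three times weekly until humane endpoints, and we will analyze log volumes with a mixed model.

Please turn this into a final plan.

Acriflavine also intercalates into DNA and inhibits HIF, so slower growth alone would say little about Ago2. The reporter and the knockout and re-expressing tumors address that objection reasonably well. Randomization, blinding and the four-arm design likewise leave little concern about bias or about separating each agent's contribution.

What the pilot does not establish is that the drug reproduces the immune effect of deletion, which is the reason for adding anti-PD-1. Deletion removes Ago2 only from tumor cells and leaves the host intact. Intraperitoneal acriflavine also reaches the T cells, which must proliferate rapidly and use both microRNA regulation and HIF signaling as they become effectors. The drug could therefore slow growth through tumor Ago2, pass every stated criterion, and still suppress the cells the antibody needs during its five-day head start, although findings on such suppression vary from lab to lab. It might also simply fail to recruit them into an established tumor. I cannot say how likely either outcome is at 12.5 mg/kg, but stable body weights would exclude neither, and a failed combination could be wrongly blamed on the target.

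The pilot already contains the animals needed to tell these possibilities apart. Parental tumors can show whether the drug draws T cells in, while knockout tumors can show whether it damages a response that is already present.

The final plan should add flow cytometry to the pilot, harvesting drug and vehicle tumors on a common treatment day to count CD8 T cells per milligram and their granzyme B-positive fraction. Proceed with the main experiment as written if the existing criteria are met, functional T cells increase in parental tumors, and they are preserved in treated knockouts. Otherwise, hold the combination study, because acriflavine on this schedule would not be a fair test of the idea.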